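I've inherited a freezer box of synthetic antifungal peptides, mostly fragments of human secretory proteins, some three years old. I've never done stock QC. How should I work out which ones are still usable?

I'd run LC-MS on the ones you plan to use, then check concentration and activity on those that pass. Dry peptides kept at −20°C or below are often fine after three years, while solutions are more doubtful.

- Start by finding the sequences and original certificates. Note any methionine, cysteine or tryptophan, which can oxidise, and asparagine, which can deamidate.
- Warm vials to room temperature before opening, then dissolve a little at 1 to 2 mg/mL. Water or dilute acetic acid suits most cationic peptides.
- Ask your facility for a C18 run with detection at 214 nm and intact mass. Look for the expected mass and at least 90% purity, or 95% for quantitative work. An extra 16 Da suggests oxidation, an extra 1 Da deamidation, and a loss of 2 Da a disulfide.
- Measure concentration by A280 if there is tryptophan or tyrosine, or otherwise by A205 or amino acid analysis. Powder weight includes water and counterions.
- Test twofold dilutions against the original strain under the original conditions. Potency within about twofold of the old value is reassuring. If any are β-microseminoprotein fragments that look intact but kill poorly, retest with equimolar EDTA against an EDTA-only control before discarding them. These can lose activity in storage, probably by binding trace calcium, and EDTA can restore it.

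Freeze the good ones in single-use aliquots. For short peptides stored in solution, get a resynthesis quote first, as replacement may cost less than testing.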